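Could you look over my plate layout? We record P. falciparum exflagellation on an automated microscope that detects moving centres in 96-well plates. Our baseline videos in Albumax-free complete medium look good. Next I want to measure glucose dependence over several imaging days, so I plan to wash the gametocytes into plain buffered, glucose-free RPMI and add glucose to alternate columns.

You could mistake weak glucose-fed wells for imaging trouble or a small glucose effect, because serum-free medium itself makes exflagellation erratic. Put 0.1% human serum in all test washes and wells. It contributes roughly 5 µM glucose, while half-maximal activity needs about 100 µM, so expect full exflagellation with added glucose and none without. Ordinary 10% serum would supply enough to erase that contrast. This level is not widely validated, so first titrate your serum, with and without glucose, across at least three independent cultures.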